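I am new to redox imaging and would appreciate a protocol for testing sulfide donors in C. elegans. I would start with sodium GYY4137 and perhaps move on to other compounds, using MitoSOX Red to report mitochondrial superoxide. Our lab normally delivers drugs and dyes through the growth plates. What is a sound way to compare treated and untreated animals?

Use one plate for treatment and another for staining. When combined, 100 µM GYY4137 can quench 10 µM MitoSOX, and the barely fluorescent animals are easily mistaken for animals with little superoxide.

That warning rests on little evidence and does not cover every donor, so screen each compound without animals. Examine seeded plates with vehicle only, compound only, and each of those plus dye. Read the same combinations in a xanthine and xanthine oxidase buffer. Subtract each dye-free blank from its partner, then divide the compound value by the vehicle value. A reproducible shortfall from one rules out sharing plates.

For GYY4137, pilot this unvalidated workaround:

1. Treat from L1 to young adulthood at 20°C without dye.
2. Wash three times in M9.
3. Stain in the dark on compound-free 10 µM MitoSOX plates, just until controls are clearly visible.
4. Feed for one hour on plain seeded plates.
5. Quantify the terminal pharyngeal bulb from raw images taken at constant settings.

Regard near-background readings as possible probe failure. Accept a decrease only after checking donor carryover, membrane potential, and another redox measure.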